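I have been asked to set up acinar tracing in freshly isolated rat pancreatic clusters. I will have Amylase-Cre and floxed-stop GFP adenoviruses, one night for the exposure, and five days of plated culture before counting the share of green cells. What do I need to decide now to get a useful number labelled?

I should try the overnight exposure at 4°C alongside 37°C before committing. In human clusters plated warm afterwards, cold labels more cells, so defaulting to the incubator might waste rat cells too. That benefit isn't established in rats.

I'll halve one preparation and run replicate wells at each temperature, with either reporter alone or both viruses at a multiplicity of 100 each. Then I'll wash, plate at 37°C, and score on day five. That tells me whether cold helps, though not why. Once reporter alone is dark, I'll adopt 4°C if it wins by more than my replicates vary. Otherwise I'll keep 37°C.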